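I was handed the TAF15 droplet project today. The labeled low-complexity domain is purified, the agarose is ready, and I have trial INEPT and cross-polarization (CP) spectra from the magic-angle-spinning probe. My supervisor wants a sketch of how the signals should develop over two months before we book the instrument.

My instinct is to draw mirror images, but INEPT reflects motion as well as amount. It can grow and sharpen while solid accumulates, probably because whatever stays liquid tumbles faster. I need two independent curves. I'll draw CP appearing within hours and eventually flattening, with INEPT dipping slightly, then climbing even beyond that plateau. That means measuring straight after packing and keeping late bookings. Other groups' findings disagree, so my sketch is provisional. I'll test it against linewidths and proton and carbon T2, with gels to check for degradation or dissolution.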